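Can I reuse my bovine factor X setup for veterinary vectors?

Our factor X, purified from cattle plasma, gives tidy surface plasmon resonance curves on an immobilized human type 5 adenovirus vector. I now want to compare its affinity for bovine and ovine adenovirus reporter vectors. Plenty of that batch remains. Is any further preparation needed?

The natural move is to reuse the batch unchanged, but success on one type cannot validate it for others. Plasma FX may contain active factor Xa, which disturbs measurements on only some adenoviruses. Block it irreversibly with 125 µM GGACK for 30 minutes on ice, dialyze into your calcium-containing assay buffer, and recheck the concentration. Use that material for every vector, including type 5. This advice rests on bench experience, and your vectors' susceptibility is unknown, so check by running inhibited and mock-treated FX over separate fresh surfaces.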